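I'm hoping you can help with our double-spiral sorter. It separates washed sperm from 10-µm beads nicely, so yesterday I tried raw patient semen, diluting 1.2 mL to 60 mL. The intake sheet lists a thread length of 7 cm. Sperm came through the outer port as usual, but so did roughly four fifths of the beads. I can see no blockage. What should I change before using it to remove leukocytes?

The natural first move is to retune the pump, but keep your washed-cell setting. Normal sperm focusing with displaced beads points to the specimen. Very viscous semen seems to contain gel-like material that survives dilution and crowds large particles off the inner wall, although that mechanism is unproven.

Reload the outer output, throw away the inner, and plan on four passes altogether. The second may look disappointing too. Those early rounds mostly prepare the fluid, and substantial removal comes afterward. Raising yesterday's four fifths to the fourth power would predict about 40% carryover, which is far too pessimistic if focusing recovers.

Instead, count beads and sperm every round and multiply the bead fractions actually retained. Watch for the fluorescent band moving back inward, and finish when you reach your purity target. If it stays outward, use more diluent or wash first.

Your 60 mL will shrink to just under 4 mL, so check that your dead volume is smaller. Then confirm with real leukocytes, since support for this approach rests on beads and few donors.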